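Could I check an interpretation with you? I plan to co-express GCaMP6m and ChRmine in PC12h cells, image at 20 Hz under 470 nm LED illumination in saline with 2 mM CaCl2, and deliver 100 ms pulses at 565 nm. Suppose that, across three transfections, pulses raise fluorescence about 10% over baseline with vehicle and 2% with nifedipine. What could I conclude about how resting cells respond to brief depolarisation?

Nifedipine removes about 80% of the response, which points to L-type channels. But were the cells resting? ChRmine is very light-sensitive, absorbs substantially at 470 nm and closes slowly, so your imaging LED will probably depolarise them throughout. That could raise baseline calcium, inactivate some calcium channels and leave less opsin for the pulse to recruit, changing both the response size and the L-type share. I'd look for a calcium rise at LED onset and repeat with much dimmer light, or pair a blue-shifted opsin with a red indicator. For now, you could conclude that the extra signal in illuminated cells depends largely on L-type channels, but not how resting cells respond.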